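Inhibitors are used to gauge how much a fungus needs an enzyme. Apparently two calcineurin inhibitors can both slow a tolerant strain only slightly, although deleting the gene hurts it more. Poor uptake or efflux possibly limits both drugs.

Similarly, antibodies against two parts of a proline-arginine repeat protein can both miss it in mouse sections, possibly because of its shape, while denatured extracts test positive. In both readings, the second test can fail just as the first does.

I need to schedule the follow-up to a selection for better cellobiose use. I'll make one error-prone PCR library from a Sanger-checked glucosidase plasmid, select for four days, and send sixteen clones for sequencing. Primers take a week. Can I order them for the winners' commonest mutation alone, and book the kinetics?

That schedule treats each winner as fresh confirmation. Like the paired drugs and antibodies, they have one way to be wrong together, here through descent. An undetected minority in the template can dominate the library before selection, probably through a bottleneck. I could spend my booking on a neutral change, however different the winners otherwise look.

The order must wait for starting frequencies, which the template trace can't give. I'll save some library and sequence twelve retested winners plus four random clones selected only for the plasmid. Changes in both sets count as probable background. Then I'll order primers to test the other candidates, and the shared change, singly in a clonally purified parent.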